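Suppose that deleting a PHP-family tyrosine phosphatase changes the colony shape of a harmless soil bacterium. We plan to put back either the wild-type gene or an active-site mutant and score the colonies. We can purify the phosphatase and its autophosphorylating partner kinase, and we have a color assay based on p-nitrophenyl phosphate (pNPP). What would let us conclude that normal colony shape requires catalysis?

Start with what produces each observation. Colonies recover when the introduced protein supplies enough of the missing function. Recovery therefore points to a noncatalytic role only if that protein cannot dephosphorylate its target.

The color assay, however, reports turnover of pNPP. A blank well means that this particular reaction is below detection, which does not establish what happens to the kinase. Indeed, the H64A mutant of the PHP enzyme Php1 is inactive on pNPP and a phosphopeptide, yet dephosphorylates its kinase about as completely as wild type in an in vitro endpoint assay. The measurement we need must therefore use the kinase itself.

Make several active-site mutants, since the mismatch depends on the residue. Combine 5 µg of each with 5 µg of phosphorylated kinase in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2, and incubate for two hours at 37°C. Establish first that wild type works under these conditions, because an unsuitable pH or missing metal can make a good enzyme look dead. Run wild-type and no-enzyme tubes with the mutants.

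Now immunoblot. The phosphotyrosine signal, P, depends on both the amount of kinase loaded and its phosphorylation. Dividing by the total kinase signal, T, cancels loading. Dividing again by the same ratio without enzyme cancels the arbitrary scales of the antibodies:

Fraction remaining = (P/T with enzyme) / (P/T without enzyme).

A dead mutant gives a value near one. A low value shows activity but does not show a normal rate, since slow and fast enzymes can both finish within two hours. Rates would require a time course with diluted enzyme.

Reject every mutant that removes phosphate, and complement with one that stays near one, alongside wild type. If both restore colony shape, favor a noncatalytic role. If only wild type does, and the mutant is present and folded in cells, conclude that catalysis is probably required.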